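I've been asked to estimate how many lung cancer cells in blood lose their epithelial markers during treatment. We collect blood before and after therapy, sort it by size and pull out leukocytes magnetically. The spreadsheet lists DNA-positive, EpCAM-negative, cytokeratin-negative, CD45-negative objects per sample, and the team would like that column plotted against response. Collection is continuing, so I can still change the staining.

That column can't stand in for tumor cells until I know what is in it. Its largest component may be bare nuclei, which are big enough to survive sorting and have no surface antigens for depletion. Even subtracting erythroblasts and other lineages would leave them posing as marker-negative tumor cells. I need a positive stain for them.

1. I'll add fluorescent concanavalin A, which binds nuclear envelope glycans, alongside DRAQ5, our tumor markers, CD45/CD16, glycophorin A and CD41. I'll capture brightfield too.

2. I'll titrate the lectin on intact cells and nuclei that I isolate deliberately, since cell surfaces and permeabilized interiors can bind it. I'll try staining ahead of fixation and check that the threshold still works afterward.

3. I'll set aside tumor-marker-positive events and assign the remainder only when the other three stains are below threshold. Concanavalin A means a bare nucleus, CD45/CD16 a leukocyte, and glycophorin A an erythroblast. Continuous CD41 with the right morphology means a megakaryocyte. CD41 dots are adhering platelets and won't decide a class.

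4. I'll divide each count by input blood volume and, separately, by all DNA-positive, tumor-marker-negative events.

5. I'll verify that scored nuclei have no cytoplasm and process healthy blood identically. The four classes can explain more than 90% of background, so much poorer coverage sends me back to staining and thresholds.

Only the unclassified remainder goes forward as candidates, and those need independent evidence of tumor origin. I can't correct the old spreadsheet with a fixed factor, because typical proportions are poorly established and erythroblasts vary between patients. Nor can I read more bare nuclei as more tumor killing. The lectin tells me neither their source nor whether our handling produced them.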